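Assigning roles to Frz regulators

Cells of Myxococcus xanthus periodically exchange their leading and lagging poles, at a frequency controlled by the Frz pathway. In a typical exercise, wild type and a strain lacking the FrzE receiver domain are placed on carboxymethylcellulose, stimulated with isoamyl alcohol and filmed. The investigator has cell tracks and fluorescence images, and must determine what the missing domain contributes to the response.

It is convenient to choose a dose that gives plentiful wild-type reversals, on the assumption that an inhibitor mutant would simply reach the same ceiling. That assumption fails here. Receiver mutants reverse more than wild type at low doses but nearly stop at high doses, where they resemble a kinase null. A sound assignment takes four steps, of which the first two carry the argument.

1. Measure the whole response. Titrate every genotype, including a kinase null, from zero through the wild-type plateau at roughly 0.15% isoamyl alcohol. Place extra points around half that concentration. These doses are guides that may shift with conditions, so locate the crossover yourself and compare strains above and below it. Do not fit a saturating curve to a response that falls.

2. Attempt rescue by weakening the pathway. Delete the nonessential amplifier FrzZ in both the mutant and wild type. If the mutant stopped for lack of signal, this will not help. If it stopped from excess, switching should return. Expect the double mutant to reverse moderately at high doses, like the frzZ single mutant. At about 0.03% or below it resembles the receiver mutant, which suggests that the regulators act independently.

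3. Exclude toxicity. Omit the alcohol and activate the pathway with a hyperactive FrzCD receptor. This receptor causes frequent reversals by itself, but adding the receiver mutation strongly reduces them.

4. Validate the events. Pilus-driven stick-slip movements can blur the difference between a low rate and the null. Record fluorescent FrzS about every 15 seconds for at least 10 minutes per cell, and retain only direction changes with a pole switch. Frequency equals verified reversals divided by tracked time.

Together, crossover and rescue identify the domain as a brake. Over-signaling is the probable explanation for the collapse, although it rests on genetics and its molecular basis is unsettled.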